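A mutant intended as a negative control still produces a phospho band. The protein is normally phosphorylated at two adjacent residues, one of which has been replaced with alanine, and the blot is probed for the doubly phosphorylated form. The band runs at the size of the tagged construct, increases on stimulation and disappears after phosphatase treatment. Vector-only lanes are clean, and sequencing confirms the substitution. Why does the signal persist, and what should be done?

The antibody is most likely recognizing phosphate on the remaining residue. Antibodies against doubly phosphorylated sites often bind singly phosphorylated forms, especially when the protein is overexpressed. The controls already show that the signal is real phosphorylation of the construct.

Make the double-alanine mutant the negative control. Run it beside wild type and both single mutants after stimulation, using unsaturated exposures and matching expression by the tag. Loss of the band supports this explanation, whereas persistence points to a similar phosphosite elsewhere in the protein.

Meanwhile, competition with each singly phosphorylated peptide can test the cross-reactivity, and preabsorbing against them may improve specificity. To measure double phosphorylation independently, use a Phos-tag gel probed for the tag, with mass spectrometry as the fallback.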